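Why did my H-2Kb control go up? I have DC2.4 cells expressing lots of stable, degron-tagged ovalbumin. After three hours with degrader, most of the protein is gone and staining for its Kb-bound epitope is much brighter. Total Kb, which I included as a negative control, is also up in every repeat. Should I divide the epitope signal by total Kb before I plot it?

Best answer: Don't divide, because that shrinks your induction by Kb's own fold increase. Class I needs peptide to reach the surface and remain stable, and supply can be limiting. Rapidly destroying an abundant protein with a strong epitope can therefore add Kb complexes, beyond replacing peptides on existing ones.

Stain H-2Db too, and give parental cells degrader and vehicle. A rise confined to Kb in ovalbumin-expressing cells supports increased peptide supply, while a parental rise indicates an antigen-independent drug effect. Report totals separately. Evidence for this rise is still narrow, so let those controls decide.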